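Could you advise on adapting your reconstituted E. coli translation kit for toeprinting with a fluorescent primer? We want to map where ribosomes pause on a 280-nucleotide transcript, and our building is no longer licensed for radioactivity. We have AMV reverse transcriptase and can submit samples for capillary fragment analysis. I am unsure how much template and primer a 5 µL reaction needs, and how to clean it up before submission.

Start with 0.5 to 1 pmol of mRNA (or 0.2 pmol of T7 PCR template) and 1 pmol of 6-FAM primer per 5 µL, then titrate. The primer should bind 60 to 150 nucleotides downstream of the pauses.

- Translate for 20 minutes at 37 °C, add primer, then extend for 15 minutes with about 3 units of AMV enzyme and 0.3 mM each dNTP. Don't heat-anneal after translation.
- Hydrolyse RNA with NaOH, neutralise, extract with phenol-chloroform and ethanol-precipitate with glycogen. Wash twice with 70% ethanol, since salt suppresses injection.
- Resuspend in 10 µL deionised formamide with a LIZ standard, and submit neat and tenfold diluted.

Include a ribosome-free control for structural stops and dideoxy ladders made with the same primer for exact sizing. Toeprints fall 16 to 17 nucleotides from the P-site codon's first base.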